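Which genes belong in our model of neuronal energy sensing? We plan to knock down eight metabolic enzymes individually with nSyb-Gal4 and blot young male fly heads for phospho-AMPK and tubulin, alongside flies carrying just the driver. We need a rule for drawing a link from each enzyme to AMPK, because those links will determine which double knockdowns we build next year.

Measure a background-matched, nSyb-Gal4-driven non-targeting hairpin on the same blots before drawing any links. Call its tubulin-normalized signal N, the knockdown's K and the driver-only signal D. Then:

K/D = (N/D) × (K/N).

In these heads, N/D is roughly two to three, because driving a hairpin raises phospho-AMPK even without a target. Using K/D could therefore connect all eight enzymes falsely. If K/D were 2.5 and N/D also 2.5, K/N would be 1, leaving that link undecided. Draw links and build double knockdowns only where K/N is clearly above one.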